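Can a cell stain more brightly without gaining any protein? It can. The immune receptor Siglec-1 clings to nearby sugars, and these keep one commonly used antibody off it. Clip the sugars away and the signal climbs, mimicking increased expression.

Now picture vesicles that ignore a precursor-specific antibody but accept one recognising every form of the protein. You'd say the precursor had been cut, except that this happens without detectable cutting. Perhaps its site is tucked away. Each stain reports only what it can reach.

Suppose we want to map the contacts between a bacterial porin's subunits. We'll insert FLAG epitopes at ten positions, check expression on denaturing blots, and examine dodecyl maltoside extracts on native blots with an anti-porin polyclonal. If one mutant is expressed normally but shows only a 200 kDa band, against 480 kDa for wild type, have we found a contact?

Again we'd be arguing from something unstained. The large complex is our precursor, and its own subunits might be our sugars, blocking epitopes that survive the insertion. We could draw an interface where none exists.

Whether from masking or low abundance, a polyclonal can miss the mutant's full complex while displaying the smaller one, and anti-FLAG isn't guaranteed to find it. So probe duplicate native blots with both. Then record at least 100 channel insertions over three or more bilayers, looking for normal conductance. Only smaller forms on both blots, with correspondingly altered function, support impaired assembly or stability, and even then the insertion may act indirectly.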